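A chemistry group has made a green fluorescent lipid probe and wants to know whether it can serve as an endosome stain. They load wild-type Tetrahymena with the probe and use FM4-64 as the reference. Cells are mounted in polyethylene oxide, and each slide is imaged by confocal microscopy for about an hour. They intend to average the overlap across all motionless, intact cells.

**1. Each slide spends an hour in polyethylene oxide. Why does that matter?**

Immobilized Tetrahymena can form apparent multivesicular phagosomes, more often as time passes and particularly in this medium. FM4-64 builds up in them, so even an intact cell may give a misleading endosome reference.

**2. How could averaging all cells misjudge the probe?**

If the probe also enters these bodies, it could earn a high score for staining the wrong compartment. If it stays out and they contain a fraction f of the measured FM4-64, the reference's overlap is multiplied by 1 − f. Neither effect has been quantified, so the group should plot overlap against time on the slide.

**3. What should the group do instead?**

They should set a rejection rule and time limit on a pilot mount, then change slides frequently. Viewing only FM4-64, they should search each cell from top to bottom for large bodies enclosing vesicles, accepting only cells with few or none and tallying rejections. After thresholding each channel, they can divide its intensity in shared pixels by its intensity throughout its own mask.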